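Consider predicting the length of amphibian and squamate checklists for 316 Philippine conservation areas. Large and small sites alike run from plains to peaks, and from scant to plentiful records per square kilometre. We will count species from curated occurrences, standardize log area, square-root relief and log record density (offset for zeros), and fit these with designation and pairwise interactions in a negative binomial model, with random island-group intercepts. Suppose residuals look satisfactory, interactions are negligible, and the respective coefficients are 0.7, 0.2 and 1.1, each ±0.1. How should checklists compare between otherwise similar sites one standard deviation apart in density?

A negative binomial model ordinarily uses a log link, so each coefficient is a change in the logarithm of the expected species count. Because the predictors are standardized, exponentiating a coefficient gives the multiplier for a one standard deviation increase in that transformed predictor, with the others held fixed.

Holding the others fixed would be poorly supported if area, relief and record density moved together so closely that the model could not separate them. Here, however, both large and small sites span the range of relief and of record density. Severe collinearity would also inflate the coefficients' uncertainties, whereas these are only ±0.1 across 316 sites. The density effect is well enough separated to interpret directly.

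The multiplier is exp(1.1), or about 3.0. Coefficients from 1.0 to 1.2 give multipliers of about 2.7 to 3.3, and if ±0.1 is a standard error, the approximate 95% interval is 2.5 to 3.7. By comparison, one standard deviation of log area multiplies the expected count by about 2.0, and one of square-root relief by about 1.2.

With negligible interactions, the same density ratio applies across sizes, terrain and designations. Island-group intercepts shift the baseline but cancel when comparing sites within a group. If a site is expected to list 15 species, an otherwise similar site one standard deviation higher would be expected to list about 45, with individual sites scattering around those means. These are counts of documented species, which naturally grow as more records accumulate.

The site one standard deviation higher in log record density should have a checklist about three times as long.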